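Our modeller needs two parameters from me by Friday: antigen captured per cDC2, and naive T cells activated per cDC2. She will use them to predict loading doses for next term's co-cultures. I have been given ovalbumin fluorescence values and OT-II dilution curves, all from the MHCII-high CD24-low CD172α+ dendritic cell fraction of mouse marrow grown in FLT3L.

These averages would mislead her in opposite directions, making capture too high and priming too low. Perhaps half that fraction consists of CD115+ CX3CR1+ DC-lineage precursors, which load heavily yet stimulate weakly. Their share in our flasks is unknown, so I cannot simply apply a correction factor. I will stain fresh cells cold, sort CD115− CX3CR1− cDC2s against fluorescence-minus-one controls, and remeasure both parameters in CD83+ mature and CD83− immature cells. Precursors will get their own counts and parameters. Her dose predictions must wait until then.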